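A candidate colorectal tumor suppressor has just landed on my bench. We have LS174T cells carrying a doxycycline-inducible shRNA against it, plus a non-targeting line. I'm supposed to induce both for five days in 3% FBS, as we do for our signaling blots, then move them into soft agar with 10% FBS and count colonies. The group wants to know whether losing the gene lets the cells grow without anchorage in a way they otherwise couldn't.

The words "otherwise couldn't" need a baseline that this plan may not supply. Untreated LS174T cells grow in agar after culture in 10% FBS, but poorly after about five days in 3%, even though the agar contains 10%. The support for that is just anecdote, and I can't assume our derivatives behave alike. If they do, a knockdown that only preserved their usual ability would look transforming. Here is how I'll tell.

1. I'll set up the knockdown in 3% FBS and two non-targeting controls, one in 3% and one in 10%, all with doxycycline for the same five days. The extra flask matters most, because it shows what the cells can normally do. The 3% control remains the right comparison for the knockdown's effect in reduced serum.

2. I'll confirm the knockdown and harvest every flask identically, with the same trypsin time and handling.

3. I'll count viable cells and plate 5,000 per well of a 96-well plate, in replicate, with 10% FBS in both agar layers.

4. I'll check that the 10% control reliably forms colonies within 10 to 20 days, then score all arms on the same day. If that control fails, I'll fix the assay first.

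5. I'll compare the two controls before looking at the knockdown. If the 3% control does badly, I won't use colonies on plastic to explain it, because growth on plastic and growth in agar can go in opposite directions. Low serum might suppress anchorage-independent growth, lower viability or make cells fragile at harvest, but I don't need to know which to proceed.

If the controls give similar counts, knockdown versus the serum-matched control is enough for these cells and this schedule. If the 3% control falls short, I'll keep both and add a knockdown arm induced in 10% FBS. I'll tell the group that losing the gene increases growth beyond normal only if that arm outgrows the 10% control.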